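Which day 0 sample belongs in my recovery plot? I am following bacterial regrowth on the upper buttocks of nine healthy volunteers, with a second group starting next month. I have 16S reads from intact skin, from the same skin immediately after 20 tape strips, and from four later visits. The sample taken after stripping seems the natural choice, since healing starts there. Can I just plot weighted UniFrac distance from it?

That plot could suggest poor recovery even where the bacteria have returned. Buttock skin generally runs out of detectable bacterial DNA by about 15 strips, so your 20-strip reads may largely be contamination. Unless qPCR puts those extracts clearly above blanks, drop them as references. Use the intact samples, noting that they can underestimate recovery because two-week communities often resemble deeper skin.

For next month's group, stop at about 10 strips for the deep baseline. Put 0-, 5- and 10-strip patches side by side on one buttock and swab each once, right away. Create the injuries on the opposite side with 15 strips and no initial swab. Make four, so that days 1, 3, 7 and 14 each have an undisturbed patch. Then plot distances to both the surface and deep baselines from the same volunteer.

Reports from different labs conflict, so treat 10 as provisional. Try 0, 5, 10 and 15 strips beforehand, and pick the greatest depth whose qPCR signal consistently exceeds air-exposed swabs.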